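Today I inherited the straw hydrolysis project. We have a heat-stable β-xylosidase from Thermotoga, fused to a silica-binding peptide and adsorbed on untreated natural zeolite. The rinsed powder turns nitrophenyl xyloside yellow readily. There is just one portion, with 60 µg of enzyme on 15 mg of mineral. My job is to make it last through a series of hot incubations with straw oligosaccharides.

My instinct is to protect this scarce enzyme by crosslinking gently, with 0.5% glutaraldehyde in the cold. But too little crosslinking is the greater danger here. The peptide can let go, and the mineral has no amines to bond to. Unless the proteins are thoroughly tied to one another, something like half could remain free to leave.

With one attempt available, I will use 10%. I will suspend the portion in 120 µL of 25% stock plus 180 µL of 50 mM phosphate, pH 6, rotate it for 1.5 hours at 4 °C, and wash it three times. First I must save a little untreated powder.

Another rinse would prove nothing, because the peptide survives rinsing unaided. Treated and untreated samples will instead get three five-minute exposures to 1 M betaine, pH 6, at room temperature. I will compare liquids and solids against the starting activity. Activity in the liquid means escape, while an overall shortfall suggests damage or poor diffusion.

This dose has little evidence behind it beyond a few enzymes, and clumps might exclude my oligosaccharides. I will therefore follow both samples through real digestions.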